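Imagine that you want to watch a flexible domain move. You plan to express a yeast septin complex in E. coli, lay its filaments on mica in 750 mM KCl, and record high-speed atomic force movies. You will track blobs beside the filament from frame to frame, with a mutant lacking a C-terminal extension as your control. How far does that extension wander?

Before you answer, ask what you are tracking. Under these conditions, filaments of one yeast septin complex, at the least, carry dots down one side, and those dots sometimes merge. Delete the right extension and they are gone. But you have also deleted the seat for any passenger, so your control cannot tell the two apart. The best guess is that the dots are lipid from the bacteria, although detergent or the coiled coils themselves could be responsible.

So go to the bench. Extract matched amounts of the dotted and bare proteins with chloroform and methanol, and run thin-layer chromatography with a buffer blank, phospholipid standards and your detergent. Would you see so little lipid? Find out by extracting a sample spiked with no more than the dots' size and number imply.

If you see the spike and neither substance in your proteins, lean towards a domain. If either turns up, you have carry-over, and your tracks might be following it. For this project, the plate comes first, and until then the movies are captioned as motion of extension-dependent dots.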